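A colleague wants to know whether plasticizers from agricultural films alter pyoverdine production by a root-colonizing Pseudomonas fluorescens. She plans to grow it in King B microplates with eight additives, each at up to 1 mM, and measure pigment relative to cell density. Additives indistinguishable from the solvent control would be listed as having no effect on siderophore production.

The screen is a reasonable first pass, but it can only support the description "negative in our plate assay." In a strain of the related P. aeruginosa, King B microplates miss plasticizers that, at 1 mM, reduce pyoverdine by some 20–80% in M9 succinate flasks. This has not been demonstrated for P. fluorescens, but a miss that large justifies checking.

She should repeat the negative additives at 1 mM in M9 succinate, in replicate shaken Erlenmeyer flasks filled to a tenth of their volume. Putting the new medium in her existing plates may not be enough, because the vessel seems to contribute in P. aeruginosa.

For each flask, she should divide supernatant A405 by culture A580 and compare the result with a matched solvent control. She also needs blanks containing additive without cells, and should view both absorbances individually, since suspended droplets could lower the ratio by adding turbidity.

I recommend approving the plan with this stage added, and reporting any remaining negatives with their dose, medium and vessel.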